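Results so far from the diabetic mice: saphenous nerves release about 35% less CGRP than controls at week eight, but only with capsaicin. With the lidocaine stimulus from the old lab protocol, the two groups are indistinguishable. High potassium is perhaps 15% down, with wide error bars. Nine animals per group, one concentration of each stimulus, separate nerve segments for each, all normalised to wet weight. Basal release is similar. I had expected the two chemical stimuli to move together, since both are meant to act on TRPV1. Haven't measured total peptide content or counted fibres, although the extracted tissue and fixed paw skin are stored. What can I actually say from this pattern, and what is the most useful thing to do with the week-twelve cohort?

You can say that capsaicin-evoked CGRP release per wet weight is reduced at week eight, assuming the statistics support it, but you can't yet attribute that to TRPV1. The potassium result is compatible with either no change or a sizeable general deficit. Test the group by stimulus interaction on log-transformed release, with animal as a random effect, because one significant comparison and one non-significant one don't establish a difference.

Check the old protocol's lidocaine concentration first. In mouse sciatic nerve, release at 10 mM needs both TRPV1 and TRPA1. At 30 mM, lidocaine also releases CGRP without them, partly through internal calcium stores, which can hide even the loss of both. Clinical 1% and 2% solutions are about 37 and 74 mM. If yours is 30 mM or more, my best guess is reduced TRPV1 function that lidocaine masks, perhaps with some peptide loss. If it is 10 mM, a substantial TRPV1 loss should show, though a modest one could be missed. Check also that it evokes release well above baseline.

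Before week twelve, measure CGRP in the stored extracts and express release as a fraction of total content, counting what was released. If the deficit disappears, a smaller store is the likely explanation, and if it persists, altered activation or release is likelier. This also avoids wet weight, which diabetes can change. Blinded PGP9.5 and CGRP fibre counts in the skin will show whether there is distal loss, although the nerve trunk may differ.

I'd spend the new cohort on capsaicin at a low and a near-maximal concentration, say 0.1 and 1 to 3 µM, plus 60 mM potassium, with content measured in every segment. Use separate segments to avoid desensitisation, rotate proximal and distal positions, and keep your original concentration as one of the doses. A deficit overcome by high capsaicin suggests reduced sensitivity. A lower maximum with preserved potassium release suggests less TRPV1 or fewer fibres expressing it, while a parallel fall suggests a general deficit.

If tissue is short, drop lidocaine, since it can't tell you which channel is impaired. If you keep it, use 10 mM at pH 7.4 for five minutes. Saphenous nerve may differ from sciatic, so first test its mechanism in healthy nerves with BCTC and A-967079, alone and together. Release that persists with both blockers, or without extracellular calcium, suggests another route.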